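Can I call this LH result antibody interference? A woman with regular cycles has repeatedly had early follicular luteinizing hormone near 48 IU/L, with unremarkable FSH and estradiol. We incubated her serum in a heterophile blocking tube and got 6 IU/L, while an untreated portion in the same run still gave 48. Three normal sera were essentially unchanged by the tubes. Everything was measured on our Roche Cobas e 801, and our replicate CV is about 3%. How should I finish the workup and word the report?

Yes, this is good evidence of heterophile interference, and you can read it in the ordinary way.

The setting in which the tubes themselves are known to mislead is LH on Beckman Access/DxI. There, some treated sera rise severalfold or more, probably because the blocker's mouse antibodies interact with goat anti-mouse complexes on the assay particles. You used the Cobas, which relies on streptavidin and biotin for capture and has no such anti-mouse layer. You therefore have no need for a special investigation of that artifact.

1. Confirm that the run passed quality control and that the sample volume and incubation followed the tube instructions. Check the aliquot labels as well, since a swap could mimic a dramatic response.
2. Calculate the change. Your treated/untreated ratio is 6/48 = 0.125, which is a fall of 87.5%.
3. Compare that with analytical noise. Two measurements can differ by about 2.8 × CV through imprecision alone, or roughly 8% in your hands. Her change is far greater.
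4. Record the control results. Their stability argues against the tubes simply suppressing the LH signal in every specimen.
5. Amend the report. Suitable wording would be: "LH decreased markedly after blocking treatment, consistent with heterophile antibody interference. The untreated result is unreliable and should not guide management."
6. If the clinician needs a dependable concentration, obtain it by another method, as you normally would. Blocking demonstrates interference but does not guarantee that all of it has been removed, so keep the 6 IU/L as an investigative value.
7. Put an alert in her record and review her earlier LH results. Other sandwich immunoassay results that conflict with her presentation deserve a look too, because these antibodies can persist and affect more than one test.

Finally, telephone the requesting doctor so that any imaging or treatment prompted by the high values can be reconsidered.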